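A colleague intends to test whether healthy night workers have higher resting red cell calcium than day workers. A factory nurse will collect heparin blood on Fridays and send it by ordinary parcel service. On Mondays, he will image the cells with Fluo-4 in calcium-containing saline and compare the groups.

The transport needs changing. A weekend at room temperature in heparin or EDTA lifts the resting Fluo-4 signal of healthy red cells, though the shares due to calcium and dye behavior remain unresolved. He should collect into citrate-phosphate-dextrose-adenine (CPDA), ship at 4°C, and finish imaging within 72 hours. Since laboratories' results disagree, he should first image stored and fresh blood from the same volunteers in one sitting. Approve the revised plan if hemolysis is similar and the signal discrepancy, with its scatter, is much smaller than the expected night-work effect.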